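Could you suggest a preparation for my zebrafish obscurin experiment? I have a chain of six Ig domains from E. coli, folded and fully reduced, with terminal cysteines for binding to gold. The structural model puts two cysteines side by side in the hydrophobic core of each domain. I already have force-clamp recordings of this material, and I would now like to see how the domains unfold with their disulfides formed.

Most people would reach for peroxide alone, but core cysteines can remain largely reduced after days in it, probably because the fold keeps it out. Add a copper catalyst. Remove reductants and EDTA, then incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide, trying both 4 °C and room temperature. Follow with 20 mM TCEP on ice for 30–60 minutes, which frees your gold anchors while sparing well-buried bonds, and run size exclusion. These conditions rest on a few titin constructs, so check intact mass and look for shorter steps than in your untreated protein.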